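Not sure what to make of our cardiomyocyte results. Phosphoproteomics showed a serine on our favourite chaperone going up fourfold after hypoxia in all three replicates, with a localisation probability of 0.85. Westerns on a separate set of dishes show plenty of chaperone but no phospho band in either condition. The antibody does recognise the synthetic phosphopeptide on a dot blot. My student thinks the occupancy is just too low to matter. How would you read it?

I'd provisionally believe the mass spec, provided the rise survives normalising to chaperone abundance. Neither result measures occupancy: fourfold could mean 0.1 to 0.4% or 10 to 40%, and even a small pool can matter if it has its own location or partners.

Most likely the antibody is too weak on the full protein, since a peptide dot blot is an easy test. Next, the western samples may have lost signal during harvest, so lyse with phosphatase inhibitors, without reoxygenation, and block with BSA in TBST. Hot SDS stops phosphatases and suits most sites, but can occasionally erase a phospho signal while sparing the total. Check for this before enriching by lysing matched hypoxic dishes in hot SDS and unheated 8 M urea. Finally, 0.85 leaves room for another serine or threonine in the peptide, so ask the facility to inspect the site-determining ions.

If both preps are blank, I'd immunoprecipitate the chaperone from 0.5 to 1 mg of each lysate, diluting out the SDS or urea first, and treat half of the washed beads with lambda phosphatase. Blot alongside any leftover proteomics lysate, and check HIF-1α to confirm the new dishes responded. A phosphatase-sensitive band only after enrichment points to sensitivity, while a band only in the original lysate points to handling or treatment.

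If it stays blank, use targeted mass spec with heavy phosphorylated and unphosphorylated peptide standards, which can confirm the site and estimate occupancy. Whether it matters is then best tested by replacing the chaperone with an alanine mutant.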